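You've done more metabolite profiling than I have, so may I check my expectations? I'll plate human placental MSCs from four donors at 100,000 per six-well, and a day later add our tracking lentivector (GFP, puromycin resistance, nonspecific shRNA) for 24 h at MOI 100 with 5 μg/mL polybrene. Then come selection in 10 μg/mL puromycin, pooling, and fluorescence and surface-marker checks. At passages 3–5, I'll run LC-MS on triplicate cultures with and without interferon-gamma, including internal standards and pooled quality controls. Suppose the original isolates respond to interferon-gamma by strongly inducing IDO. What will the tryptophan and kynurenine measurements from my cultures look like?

Interferon-gamma induces IDO1 through JAK–STAT1, and IDO converts tryptophan to N-formylkynurenine, which is quickly hydrolysed to kynurenine. So would your labelling interrupt that? GFP and puromycin resistance don't act on the pathway, and a nonspecific shRNA has no intended target in it. MOI 100 with a hairpin could provoke some antiviral signalling, but the acute response should have faded over the following passages, and type I interferons induce IDO much more weakly than gamma does. Polybrene and selection may slow growth, which normalising to cell number handles, while pooling averages out insertion effects. None of that is likely to erase a strong response.

I'd therefore expect your cultures to behave like the original isolates. Untreated wells will retain most of their tryptophan and contain little kynurenine. With interferon-gamma, tryptophan will fall sharply over roughly one to three days, possibly nearly to exhaustion, while kynurenine rises, roughly to tens of micromolar in the medium. Cell extracts should shift the same way. The magnitude will vary by donor, but all four should show a much higher kynurenine-to-tryptophan ratio.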